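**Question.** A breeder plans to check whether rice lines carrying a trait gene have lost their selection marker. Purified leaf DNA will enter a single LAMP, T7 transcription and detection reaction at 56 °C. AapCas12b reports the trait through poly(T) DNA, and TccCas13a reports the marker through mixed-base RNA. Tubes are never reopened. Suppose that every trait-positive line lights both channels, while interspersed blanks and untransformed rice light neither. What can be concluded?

**Model answer.** Amplicon carryover, the familiar hazard of LAMP, is unlikely with unopened tubes and clean interspersed negatives.

The weakness is that the second signal is seen only when the first enzyme is active in the same solution. A cleaved probe carries no record of what cleaved it. Wherever two enzymes overlap in what they attack, two signals may amount to a single detection counted twice.

In this assay the trait gene activates AapCas12b, which can cut mixed-base RNA in addition to DNA. Lines that have lost the marker could appear to retain it, and the breeder would discard exactly the plants she wants. The negatives are uninformative on this point, because neither activates Cas12b. Yet the marker may really be there, since these enzymes have also been combined without reported interference, a discrepancy that remains unexplained. The trait calls stand, but marker status is undetermined.

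She should run abundant synthetic trait target alone in the complete mixture, beside a no-target reaction. An RNA channel at baseline would support the marker calls. A signal that requires activated Cas12b and persists without Cas13a would establish crosstalk. In that event she should reserve TccCas13a for an internal control and detect the marker with HheCas13a and 1 µM poly(U), which AapCas12b spares. Before retesting the lines, she must screen primers and guides for usable one-pot HheCas13a signal, and confirm that trait target alone leaves the new marker channel dark.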